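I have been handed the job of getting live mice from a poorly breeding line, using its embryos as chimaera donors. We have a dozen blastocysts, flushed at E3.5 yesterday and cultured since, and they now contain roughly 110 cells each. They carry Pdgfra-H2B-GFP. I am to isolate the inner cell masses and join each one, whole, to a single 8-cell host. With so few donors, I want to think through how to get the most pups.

By now each inner cell mass should have primitive endoderm on one side, and it can no longer make trophectoderm. The host has to wrap it completely.

My instinct is to present the epiblast, since that makes the mouse. But this would leave the endoderm outside, where it stays and takes the place of trophectoderm. I would see cavities and implantations, and get no pups. Trophectoderm probably cannot spread over another polarised epithelium, although that explanation is unproven.

So the endoderm must touch the host. After immunosurgery, I will put each inner cell mass near a zona-free host in M2 with 300 µg/ml phytohaemagglutinin. Under fluorescence, I will roll the green side towards the blastomeres before letting them meet. Then I will rinse in M2, move each pair to KSOM under oil, and check that nothing has turned.

After about 24 hours, I will transfer those without surface GFP to the oviducts of day-one pseudopregnant recipients. First, I should practise on spare reporter embryos and confirm complete enclosure by CDX2 staining.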